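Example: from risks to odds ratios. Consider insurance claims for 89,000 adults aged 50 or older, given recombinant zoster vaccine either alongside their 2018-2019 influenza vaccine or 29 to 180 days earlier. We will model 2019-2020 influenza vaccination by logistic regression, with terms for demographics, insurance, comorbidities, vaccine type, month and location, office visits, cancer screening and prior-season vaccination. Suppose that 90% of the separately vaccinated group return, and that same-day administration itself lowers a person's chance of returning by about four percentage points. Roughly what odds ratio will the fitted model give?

The calculation starts by putting both probabilities on the odds scale. A 90% return rate gives odds of 90/10, or 9.0. A four-point fall gives 86%, with odds of 86/14, or about 6.1. The odds ratio is therefore about 0.68, although the risk ratio is 0.96. The two differ because uptake is near its ceiling: failure to return rises from 10% to 14%, a 40% increase, and the odds ratio largely reflects that change.

One concern is that an adjusted odds ratio need not equal the population-wide one, even without confounding. Strong predictors such as prior-season vaccination move the conditional value further from one. If the covariates explain roughly 5 to 10% of the variation in returning, the log odds ratio grows by a similar fraction, from about -0.38 to between -0.40 and -0.43. That gives 0.65 to 0.67, a minor shift. Sampling error is similarly small: with tens of thousands in each group and around 10,000 non-returners overall, the 95% interval should extend roughly 0.03 either side.

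Another concern is that the separate group came back for an influenza vaccine after experiencing the zoster vaccine, so it may contain more committed vaccinators. Each additional point of difference left after adjustment would lower the ratio by about 0.05. Prior vaccination, screening and office visits should absorb much of the difference in habit, though not any deterrence caused by the zoster dose itself. Nothing in the example specifies such an additional effect, so it is a caution for interpreting real data and does not alter this calculation.

The fitted model should give an odds ratio of roughly 0.7 for same-day versus separate administration, most likely about 0.65 to 0.68. This represents about 4% fewer people returning, and should not be read as a 30% fall in uptake.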